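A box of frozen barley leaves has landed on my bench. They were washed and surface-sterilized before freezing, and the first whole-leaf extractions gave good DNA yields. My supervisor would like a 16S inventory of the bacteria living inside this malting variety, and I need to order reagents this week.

Barley organelles will swamp general primers, so I'll order chloroplast-discriminating 799F/1193R, gel-purify the bacterial V5–V7 band, and sequence a handful of leaves first. That might eliminate nearly all plant reads or leave upwards of 90%. Reports conflict, and only my own reads can decide.

Should barley still dominate, my first PCR gets blocking oligos, capped with 3′ C3 spacers and matched to the rRNA genes of whichever organelles got through. Galls can need both blocked, whereas a mitochondrial blocker alone can suffice in wheat leaves. I'll test barley with and without blocking before committing.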